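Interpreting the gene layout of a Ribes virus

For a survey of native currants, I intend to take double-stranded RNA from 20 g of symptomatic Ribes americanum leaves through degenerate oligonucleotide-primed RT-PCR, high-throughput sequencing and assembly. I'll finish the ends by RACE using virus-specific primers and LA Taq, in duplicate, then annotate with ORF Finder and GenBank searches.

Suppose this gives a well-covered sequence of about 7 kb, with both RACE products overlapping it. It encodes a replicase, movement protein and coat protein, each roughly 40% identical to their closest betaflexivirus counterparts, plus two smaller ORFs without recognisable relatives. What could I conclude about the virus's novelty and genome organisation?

My first question is whether everything in this sequence belongs to one molecule. Degenerate priming amplifies whatever survives the double-stranded RNA preparation, including host RNA, fungal viruses and other plant viruses, so I could imagine the two unfamiliar ORFs being foreign sequence joined on during amplification or assembly.

For that to happen, though, a false join would have to outcompete the true one across a well-covered assembly. Contaminants usually form separate contigs, and sporadic chimeras tend to leave weakly supported junctions or abrupt changes in depth. Here, RACE independently ties both ends to the contig, and about 7 kb containing a replicase, movement protein and coat protein is a coherent betaflexivirus genome. RACE doesn't verify every internal join, but a look at the reads spanning the small ORFs would cover that. I think contamination is an unlikely explanation.

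I also wonder whether those two ORFs make proteins. Short reading frames arise by chance, and having no relatives offers little evidence either way, since viral accessory proteins diverge quickly. A frame of 50 codons would be unremarkable, whereas one of 150 or more would be fairly persuasive. This affects how I label them, but has no bearing on novelty. Roughly 40% protein identity is far below the family's species boundary of about 80% amino acid identity in the replicase or coat protein, and sequencing errors couldn't come close to creating that gap.

I would conclude that you have the complete or essentially complete genome of a new virus, most likely a new species in or closely allied to the Betaflexiviridae. It has five predicted ORFs, three with functions assigned by homology and two encoding hypothetical proteins. It could represent a new genus, which would rest on replicase and coat protein phylogenies together with gene order. Expression of the small ORFs, and whether the virus causes the symptoms, would remain open.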